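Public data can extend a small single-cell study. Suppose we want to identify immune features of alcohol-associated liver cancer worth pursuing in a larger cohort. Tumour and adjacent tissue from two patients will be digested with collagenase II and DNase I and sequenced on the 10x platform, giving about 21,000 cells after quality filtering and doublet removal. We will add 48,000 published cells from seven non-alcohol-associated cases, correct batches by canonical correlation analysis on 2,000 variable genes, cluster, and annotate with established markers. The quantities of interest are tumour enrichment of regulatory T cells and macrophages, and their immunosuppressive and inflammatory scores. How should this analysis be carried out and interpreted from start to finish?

Start from raw counts, and apply the same gene annotation, quality filters and doublet removal to both datasets, keeping patient and tissue labels. Normalise, select the 2,000 variable genes, integrate and cluster. Identify regulatory T cells by CD3D, CD4, FOXP3 and IL2RA, and macrophages by CD68, CD163 and C1QA.

Could the choice of canonical correlation analysis create the differences of interest? It would have to move substantial numbers of cells into or out of these categories. Integration can shift boundaries between similar subclusters, but macrophages are a distinct population, and regulatory T cells have characteristic markers that annotation confirms in uncorrected expression. Calculating scores from uncorrected, normalised expression also keeps the algorithm from altering those values. The choice of method is therefore unlikely to change the shortlist.

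For each sample, calculate regulatory T cells as a fraction of T cells and macrophages as a fraction of immune cells. Express enrichment as the tumour-to-adjacent ratio within each patient, including public cases with paired tissue, which reduces the influence of laboratory handling. Score predefined immunosuppressive and inflammatory gene sets within each cell type, and summarise these by patient and tissue too.

Plot the two alcohol-associated patients individually against the seven others. Patients are the replicates, so report effect sizes and consistency instead of p-values based on thousands of cells. Since aetiology coincides with data source, attributing a difference to alcohol is a job for the larger cohort.

Prioritise features that move in the same direction in both patients and lie beyond the range of the public cases. If both tumours show stronger regulatory T cell or macrophage enrichment, or a consistent shift in either score, those are reasonable candidates for alcohol-associated features to test by multiplex staining or flow cytometry. Enrichment shared across both groups points to a general feature of liver cancer.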